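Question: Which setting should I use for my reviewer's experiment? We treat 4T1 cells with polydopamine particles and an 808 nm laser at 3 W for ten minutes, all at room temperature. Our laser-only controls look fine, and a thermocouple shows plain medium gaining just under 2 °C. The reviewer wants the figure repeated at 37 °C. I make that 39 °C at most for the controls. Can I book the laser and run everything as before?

Best answer: Assume 3 W will now damage your controls. Starting at body temperature, cells may tolerate only a third to a fifth as much power. Your sum can mislead because the illuminated cells may be hotter than the thermocouple, with little margin left before injury. That explanation is unproven, and the factor comes from few cell lines, so check yours. Expose cells without particles at 37 °C to 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W. Read viability the next day against the warmed zero-power wells, and stay below where it starts falling.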